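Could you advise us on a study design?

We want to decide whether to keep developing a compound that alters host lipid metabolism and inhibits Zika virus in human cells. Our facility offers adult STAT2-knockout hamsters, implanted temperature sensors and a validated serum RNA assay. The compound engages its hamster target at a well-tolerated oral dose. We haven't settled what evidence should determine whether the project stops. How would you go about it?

A species mismatch at the target would be most people's concern, but you already have engagement in hamsters.

I'd think harder about using an engineered stock as a stand-in for a normal host. An intervention can't reveal its effect where the machinery it works through is missing. People silencing the enzyme NSD1 in HepG2 liver cancer cells face this: the cells barely express it, so an unchanged readout says little about its importance.

Your target is present, but something downstream may not be. Without STAT2, these hamsters respond poorly to type I interferon. If your compound relies on that response, they will understate its efficacy, and you could stop for the wrong reason.

Host-directed antivirals may need interferon signaling even when their known action seems unrelated. That is suggested by limited dengue work in mice, so for your system it's only a suspicion. Before the animal study, prepare the same primary cell type from knockout and wild-type hamsters, and check that both support measurable infection. Compare vehicle with nontoxic drug concentrations, calculate the log reduction in titer within each genotype, and test whether those reductions differ. If both respond, a hamster failure at adequate exposure is a more credible reason to stop. If only wild-type cells respond, base the decision on an interferon-competent system, such as primary human cells.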